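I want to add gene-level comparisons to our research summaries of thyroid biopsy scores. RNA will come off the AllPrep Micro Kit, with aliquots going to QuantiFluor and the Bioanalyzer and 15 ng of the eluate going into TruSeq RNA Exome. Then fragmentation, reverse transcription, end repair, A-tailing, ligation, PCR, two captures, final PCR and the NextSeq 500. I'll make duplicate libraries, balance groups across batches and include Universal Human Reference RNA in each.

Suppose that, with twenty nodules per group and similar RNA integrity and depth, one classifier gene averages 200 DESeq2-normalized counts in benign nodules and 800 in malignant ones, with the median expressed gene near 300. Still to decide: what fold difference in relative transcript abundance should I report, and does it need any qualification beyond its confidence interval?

TruSeq RNA Exome converts fragmented RNA into cDNA libraries and enriches coding sequences by hybridization. Capture efficiency and transcript length differ between genes, but they largely cancel when the same gene is compared between groups. DESeq2 size factors then correct for depth and library composition, so a ratio of normalized counts estimates a ratio of relative transcript abundance.

The probes can also bind exons in genomic DNA, so I should consider whether carryover could distort that ratio. AllPrep removes most DNA on a separate column before the RNA is bound. What remains tends to be long, is not efficiently cut by the heat and cations that fragment RNA, and makes poor material for ligation and PCR. Any that did get through would add a low background in both groups, which matters mainly for genes with counts near zero.

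This gene is well clear of that range, at 200 and 800 counts against a median of 300. As a rough illustration, if DNA supplied 10 counts in each group, the true ratio would be 790/190, or about 4.2. To make the true ratio even fivefold, DNA would have to supply 50 counts, a quarter of the benign signal of a typically expressed gene, which is implausible after this extraction. A shared background would also shrink the difference slightly and could not create it. Similar integrity and depth, together with balanced batches, cover the other usual sources of bias.

I'll report a fourfold higher relative abundance in malignant nodules, a log2 fold change of about 2, using the DESeq2 estimate and its confidence interval. Duplicate libraries will be collapsed by nodule so that the interval reflects twenty biological samples per group. The estimate needs no further qualification.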